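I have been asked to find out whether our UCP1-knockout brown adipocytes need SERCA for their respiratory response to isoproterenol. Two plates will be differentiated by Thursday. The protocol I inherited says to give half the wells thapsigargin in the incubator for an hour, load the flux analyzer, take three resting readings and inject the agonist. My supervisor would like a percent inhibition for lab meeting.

The drug goes in before the first reading, so I would never see those wells untreated. Thapsigargin can raise resting oxygen consumption without moving the stimulated peak. The climb would then look smaller merely because it started higher, and I would call that inhibition.

I'll move the treatment into the run. In medium with glucose and 2% fatty-acid-free albumin, I'll record the untreated baseline, B. Next I'll inject 5 μM thapsigargin or vehicle and read every six minutes for about an hour to get D. Then I'll add 100 nM isoproterenol and follow it through the peak, P.

The fraction to report, from group means, is 1 − (P − B)drug / (P − B)vehicle. I'll show D − B and the full traces beside it. If only P − D shrinks, I haven't shown dependence. If P − B falls too, dependence is plausible once I exclude toxicity.

Matching peaks could hide a respiratory ceiling or compensation, so I'll reserve parallel wells for FCCP and plan a SERCA2 knockdown as an independent check.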